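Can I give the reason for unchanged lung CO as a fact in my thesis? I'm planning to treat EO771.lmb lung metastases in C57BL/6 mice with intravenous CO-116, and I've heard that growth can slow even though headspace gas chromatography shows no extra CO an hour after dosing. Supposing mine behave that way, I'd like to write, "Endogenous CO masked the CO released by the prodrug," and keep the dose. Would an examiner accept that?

Lungs contain CO without any treatment, about 9 pmol/mg in this model, and mice differ from one another by 1–2 pmol/mg. A small, short-lived addition could easily disappear in that spread, so your explanation is the likely one. It isn't established, however. Sampling at the wrong moment, losing gas during handling, or assay background could also leave the groups looking alike.

If your results turn out as you suppose, write, "Lung CO was not measurably increased at one hour, probably because variation in endogenous CO obscured a small, transient addition, although sampling time, handling losses and assay background may have contributed."

Report your tissue-free blank and CO-spiked homogenate, and say what you could have detected. The group size needed is 16×(standard deviation/difference)², or about 36 mice for a 1 pmol/mg rise with a standard deviation of 1.5.

Your dose doesn't depend on settling the cause. Keep it if it is tolerated and slows growth against the matched CO-depleted product, and leave "probably" in the sentence.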